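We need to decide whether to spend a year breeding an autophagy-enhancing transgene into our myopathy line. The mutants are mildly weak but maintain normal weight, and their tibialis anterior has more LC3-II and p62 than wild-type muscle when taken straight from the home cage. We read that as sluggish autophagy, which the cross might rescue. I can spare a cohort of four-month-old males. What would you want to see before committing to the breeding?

I would want evidence that flux is actually reduced. Extra LC3-II can come from faster autophagosome formation or slower removal, and those have different implications for your cross. Blocking turnover with colchicine helps distinguish them.

1. Establish that the assay works in your colony. Give fed wild types intraperitoneal vehicle or 0.4 mg/kg colchicine at 0 and 24 hours, then dissect the tibialis anterior at 48 hours. LC3-II usually climbs without fasting, but experience is mixed between laboratories. Everything else depends on this check, because an unresponsive assay could make defective mutants look normal.
2. Calculate animal numbers from that pilot's variance. Five per group will detect only a large defect.
3. Assign each genotype to fed vehicle and fed colchicine groups on the same schedule. If the pilot showed a clear rise, these four groups can answer the basal question.
4. If the pilot was flat, or the rescue is aimed at induced autophagy, add matching groups fasted during treatment. Do not escalate the drug, since 0.6 mg/kg can be lethal. Get explicit approval, because two days without food can remove about a fifth of body weight and reach humane endpoints. Leave water available, and use a closely monitored pilot to find the shortest fast that yields accumulation. Weak mutants may tolerate it poorly.
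5. Run the genotypes on shared blots, loading around 100 µg per lane, and normalize LC3-II to a loading control.
6. Subtract the vehicle mean from the colchicine mean for each genotype and diet. Test the genotype-by-colchicine interaction within each diet.
7. Back up any difference with electron microscopy vesicle counts and LC3 mRNA. Fasting can raise p62, so it cannot stand alone.

A reliably smaller increase in fed mutants supports trying the cross. A deficit seen only with fasting supports a claim about induced flux alone. If fed wild types never accumulate LC3-II, record basal flux as unresolved, and do not abandon the cross on that basis.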